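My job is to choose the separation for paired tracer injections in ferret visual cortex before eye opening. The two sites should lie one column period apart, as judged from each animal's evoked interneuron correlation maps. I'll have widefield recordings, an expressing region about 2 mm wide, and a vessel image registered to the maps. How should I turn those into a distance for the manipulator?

Finding the right spot on the brain is the obvious worry, but the registered vessels take care of that. I'm less comfortable that the request assumes there is a period to find. Any routine that picks the highest-scoring wavelength will hand me one, and if nothing repeats, the score is probably set by the rim of the data.

At this age, evoked interneuron activity can be correlated across the whole expressing region. A wavelet fit could then give me something near 0.9 mm, a little long but entirely credible. We would inject at that distance and interpret the labelling as connections between matching columns, with no evidence that we had hit any.

So I'll use wavelets, but no distance goes to the surgeon until I've shown that the estimates differ from those for a patternless region of the same shape. I'll search 0.5–1 mm in 0.005 mm steps, fill each animal's region with a constant correlation, and search again identically. In an initial imaging cohort, I'll test the paired differences and inspect the maps for recurring patches. Unless both checks pass, I'll tell the team that these maps can't supply an injection distance.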